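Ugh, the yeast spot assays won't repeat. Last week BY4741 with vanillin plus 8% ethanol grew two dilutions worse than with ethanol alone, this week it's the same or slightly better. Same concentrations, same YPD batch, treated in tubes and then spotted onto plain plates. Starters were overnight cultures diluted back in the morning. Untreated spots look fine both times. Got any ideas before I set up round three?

My best bet is that the cells were in different growth states when you treated them. Yeast coming out of a saturated overnight stay stress tolerant for hours, so an older starter or shorter outgrowth can erase a sensitivity while the untreated spots look perfectly normal. Start from a fresh colony, fix the overnight timing, dilute to an OD600 of 0.1 and treat at 0.5 to 0.6, after at least two doublings. Use the same cell density in every tube.

Next I'd suspect the vanillin, particularly if you reused last week's stock, because it can oxidise or crystallise in storage. Make it fresh, protect it from light and check that it's fully dissolved. If the stock is in ethanol, count that towards your 8%, since an extra percentage point or two can matter.

The third candidate is the exposure itself, as ethanol killing depends strongly on temperature and time. Use tightly capped tubes with identical volumes at 30°C, add cells to premixed treatment medium, and stagger the starts. Wash or dilute immediately at the end so that nothing keeps dying while you spot the rest.

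Also check whether the gap between adding vanillin and ethanol differed. A head start might let cells induce stress defences, cancelling or even reversing the sensitisation, though that's uncertain for this pair. If the gap varied, compare adding both together with adding vanillin an hour earlier, each with time-matched controls.

Before setting up, compare the ethanol-only spots in your two photos. If those changed, culture state or ethanol exposure is more likely. If only the combination changed, the vanillin stock or its timing deserves more suspicion.

For round three, test a mid-log culture alongside one only an hour out of the overnight, matched for density. Give each vehicle, ethanol, vanillin and the combination, plus a second combination using the old stock if you have it. Sample at half, once and twice your usual exposure. A difference between cultures points to growth state, a difference between stocks points to vanillin, and a steep drop over time means your usual exposure sits near a threshold.

If it still wanders, count colonies from three independent cultures across a small vanillin dose range. With only two runs, last week's could still be the odd one out.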